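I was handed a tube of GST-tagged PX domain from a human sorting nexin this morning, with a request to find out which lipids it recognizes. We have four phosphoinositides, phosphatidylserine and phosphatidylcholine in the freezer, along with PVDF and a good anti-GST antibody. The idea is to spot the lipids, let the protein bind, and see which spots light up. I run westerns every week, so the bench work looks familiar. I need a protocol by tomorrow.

My habit would be to block first, but here that can weaken or erase real binding. Lipid head groups are tiny, and blocker that arrives early may cover them. So I will make fresh 3% BSA in PBS with 0.1% Tween 20, mix in the domain at 2 µg/mL, and put the dried membrane straight into it for 1.5 hours at room temperature. The domain can then compete for lipid while BSA coats the membrane. The evidence is limited, so I will also pre-block a duplicate, matching protein incubation time and exposure.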